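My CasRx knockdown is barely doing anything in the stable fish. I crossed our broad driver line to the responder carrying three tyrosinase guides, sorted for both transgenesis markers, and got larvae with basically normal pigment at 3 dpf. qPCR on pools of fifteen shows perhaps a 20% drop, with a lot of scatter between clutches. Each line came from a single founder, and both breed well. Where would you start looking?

I'd start by checking how much CasRx the fish actually make. The markers show that both transgenes were inherited, but say little about expression of the cargo, and with one founder each you could easily have a poor insertion.

These are the causes I'd consider, likeliest first:

1. The driver is weak. Strong, broad activators can be toxic, Gal4-VPR far more so than QF-VPR, and with either the healthy lines may be the low expressers. Cross yours to a proven fluorescent reporter and look at melanophores and the retinal pigment epithelium at 1 to 2 dpf. If they're dim, use a heat shock driver or a pigment cell driver, such as mitfa for melanophores. You can screen more founders, but the same selection may leave them weak too.
2. The responder is silenced or badly positioned. Repetitive UAS sequences are especially prone to methylation, which could explain your clutch variation. Inject activator mRNA into responder embryos and check CasRx by in situ or qPCR. Weak or patchy induction calls for new insertions, ideally three or more, using a nonrepetitive UAS if this is Gal4.
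3. The guides are ineffective or poorly produced. Inject wild types with roughly 200 pg CasRx mRNA and 300 pg of the same guides as synthetic RNA, then measure tyr at 24 to 30 hours. Include a published positive control, such as tbxta guides. If only the control works, redesign yours.

The quickest way to narrow this down is to split one clutch from your cross into uninjected, CasRx mRNA only, guides only, and both. Knockdown restored by mRNA means the enzyme is limiting, while restoration by guides points to guide production. If it takes both, suspect poor expression overall. Set up the reporter cross the same evening.

Normal pigment is expected with a 20% drop, since even tyr heterozygotes look normal. Score at 30 to 48 hours, when a delay is easier to see, and run qPCR on individuals against single-transgene siblings.

If good expression still gives little knockdown, I'd switch to Cas9, provided you don't need to target the RNA itself.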